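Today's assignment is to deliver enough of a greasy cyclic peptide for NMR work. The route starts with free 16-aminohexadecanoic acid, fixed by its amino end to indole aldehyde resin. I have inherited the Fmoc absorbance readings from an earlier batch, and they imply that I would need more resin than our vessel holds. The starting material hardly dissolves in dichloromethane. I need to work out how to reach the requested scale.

Higher loading is what will make this fit. I will dissolve 20 equivalents of amino acid in acetic acid and condense it with the resin in 3:2 acetic acid/methanol (37 °C, 18 hours), using 5 g of 3 Å sieves per 150 mg of resin. Despite the acid, sieves should load roughly threefold better than trimethyl orthoformate. They come out before NaBH3CN reduction, which I will vent in the hood because of hydrogen and HCN. That gain is thinly documented, so I will remeasure Fmoc loading before scaling up.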